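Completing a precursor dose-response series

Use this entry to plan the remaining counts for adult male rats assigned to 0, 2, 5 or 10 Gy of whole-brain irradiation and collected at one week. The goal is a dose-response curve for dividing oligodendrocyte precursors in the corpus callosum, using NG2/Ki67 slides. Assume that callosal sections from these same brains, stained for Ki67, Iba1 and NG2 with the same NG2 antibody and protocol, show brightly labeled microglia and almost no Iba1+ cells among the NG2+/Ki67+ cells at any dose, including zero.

Count the NG2/Ki67 slides in the ordinary way. Such counts overstate precursor division when dividing microglia, which can label for NG2 and generally stay branched, form an appreciable part of the double-positive population. The triple-stained sections show that they form almost none of it in these brains, so removing them would barely move the curve.

1. Record the Iba1+ share for each dose with the project data. It comes from the same animals, region and antibody, and it is the justification for using two markers.
2. Code the slides so that the scorer does not know the dose. This keeps expectations from influencing borderline calls.
3. Outline the corpus callosum using the same landmarks in every brain, and sample evenly spaced sections from a random start. Consistent sampling prevents anatomical differences from being read as dose effects.
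4. Inspect the routine single-stain and primary-omission controls, then fix the imaging settings. Cells should have the same chance of detection in all groups.
5. Collect confocal stacks and count each Ki67+ nucleus that lies within an NG2+ cell body. Follow it through the stack so that it is counted once and assigned to the correct cell.
6. Divide each animal's count by the volume sampled to obtain cells per cubic millimeter. Use the rat as the unit of analysis, because sections from one brain are not independent.
7. Divide the mean density at each dose by the sham mean. With c standing for the Iba1+ share, the adjustment would be (1 − c_treated)/(1 − c_sham), which is effectively one when both shares are near zero.
8. Plot the individual animals and group estimates against dose, with confidence intervals to show their precision. Report the pooled NG2+/Ki67+ counts as dividing presumptive precursors, and finish the series without restaining.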